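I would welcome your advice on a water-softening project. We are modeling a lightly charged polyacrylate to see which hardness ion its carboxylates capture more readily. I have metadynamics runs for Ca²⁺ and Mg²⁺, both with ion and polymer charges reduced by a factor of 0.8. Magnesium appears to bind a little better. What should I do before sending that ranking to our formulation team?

Hold the ranking until each ion reproduces experimental acetate binding in your water model. Using 0.8 throughout can weaken calcium binding enough to put magnesium falsely ahead by around 3 kJ/mol at a single carboxylate. Try 0.85 for calcium and its partner, retain 0.80 for the magnesium system, and keep both neutral. Tune each factor independently against standard binding free energies, then repeat the polymer runs and compare their selectivity with acetate's. Avoid subtracting a fixed correction per carboxylate. Transfer to polymers is uncertain, so confirm the ranking with a binding measurement.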